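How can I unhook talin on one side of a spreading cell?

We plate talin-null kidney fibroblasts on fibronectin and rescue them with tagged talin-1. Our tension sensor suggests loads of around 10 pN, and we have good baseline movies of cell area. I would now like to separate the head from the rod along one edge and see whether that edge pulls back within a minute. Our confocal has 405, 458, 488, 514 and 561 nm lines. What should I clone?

Best answer: Split talin after residue 447 and coexpress head–mCherry–AsLOV2(V416L) with Zdk2–YPet–rod. Although noncovalent, the AsLOV2-Zdk2 bond lasts roughly three minutes at your load in darkness, and it opens in weak blue light. The variant matters because links reform between pulses. V416L rebinds about three times more slowly than wild type, making disruption more reliable.

A covalent PhoCl or PhoCl2c insert looks safer, but tension does not guarantee quick release. In talin, it can leave cells spread even at hundreds of times the light intensity, for unknown reasons.

Confirm that dark rescue needs both chains. Image at 514 and 561 nm, since 488 nm trips the switch. Pulse your edge repeatedly at 458 nm, starting near 3 mW/cm² with four scan iterations. Expect the rod to slide inward, the head to stay put and the edge to collapse within tens of seconds, while unlit adhesions persist.

Give identical pulses to cells carrying light-insensitive AsLOV2 (C450A, L514K, G528A, L531E and N538E combined). If they retract too, reduce the exposure.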